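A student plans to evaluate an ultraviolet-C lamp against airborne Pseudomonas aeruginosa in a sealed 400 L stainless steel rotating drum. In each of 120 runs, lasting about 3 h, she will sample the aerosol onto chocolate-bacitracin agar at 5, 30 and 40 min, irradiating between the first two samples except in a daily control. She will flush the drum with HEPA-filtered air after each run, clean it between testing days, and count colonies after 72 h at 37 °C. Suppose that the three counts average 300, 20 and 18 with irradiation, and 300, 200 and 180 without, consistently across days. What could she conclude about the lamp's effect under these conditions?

Colony counts respond to bacteria that remain airborne, survive sampling and grow on the agar. Settling, drying and sampling losses therefore lower them even with a useless lamp, which would give about 200 colonies at 30 minutes, as the control does. The observed 20 represents 6.7% of the starting count, against 67% in the control.

Bacteria surviving on the walls could contaminate later runs. However, deposited cells are not readily resuspended in a slowly rotating drum, and flushing removes the leftover aerosol. Carryover would need to supply a sizeable share of the counts to matter, and a steady background would make the lamp look weaker. Matching starting counts, consistency across days and the same 10% decline from 30 to 40 minutes in both conditions give no sign of it.

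Some irradiated cells might also be injured and fail to grow on selective agar. Pseudomonas is intrinsically resistant to bacitracin, however, and 72 hours on rich medium allows slow recovery, so this is unlikely to explain a tenfold gap.

She could conclude that the lamp reduced culturable airborne P. aeruginosa by about 90%, or one log, beyond natural losses, with the reduction persisting ten minutes later. That figure applies to this drum, exposure and humidity.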